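Setting something to zero does not make it zero, and the remainder matters most when the effect you study is small. Speech researchers use software to remove natural vowel variation from what speakers hear of themselves. Much of it can still reach the headphones, probably because processing errors rival such tiny deviations. Behavior that continues may then be wrongly declared independent of hearing.

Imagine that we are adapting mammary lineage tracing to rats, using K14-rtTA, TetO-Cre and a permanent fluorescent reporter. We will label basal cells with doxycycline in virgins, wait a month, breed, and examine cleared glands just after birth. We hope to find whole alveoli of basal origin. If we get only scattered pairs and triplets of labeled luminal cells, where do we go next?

You might raise the dose. But withdrawing doxycycline is our zero setting, and we haven't measured what it delivers. Any remaining Cre is like the variation in the headphones, and we would wrongly call the luminal label independent of new recombination. That inflates the basal contribution. The machinery differs, of course. You can record headphones directly, whereas a burst of Cre may be long gone, so we must count the marks it leaves.

In mice, this driver can label luminal cells during pregnancy without doxycycline, probably through promoter leak, although virgins show purely basal labeling. In rats that is only a suspicion. To settle it, breed females that carry every transgene and have never received the drug, and collect them at matching stage and parity. Compare luminal clones per amount of epithelium, treating each rat as a replicate. Pursue basal origin only if the induced animals exceed that background.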